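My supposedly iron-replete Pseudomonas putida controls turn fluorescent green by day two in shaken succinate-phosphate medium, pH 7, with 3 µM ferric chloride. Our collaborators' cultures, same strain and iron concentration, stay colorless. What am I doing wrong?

Your cultures are probably running short of iron and making pyoverdine. Ask which salt your collaborators use. At pH 7, ferric iron readily precipitates in phosphate medium, whereas the same dose of fresh ferrous sulfate can keep pyoverdine off for two days. They may also have a better stock or more background iron.

1. Make fresh 10 mM FeCl3 in 10 mM HCl, since stocks in water hydrolyze. Dissolve and filter 1 mM FeSO4 just before use. Add iron after autoclaving.
2. As strains vary, compare your old stock, fresh FeCl3 and FeSO4, each at 3 µM, plus fresh FeCl3 at 30 µM premixed with 300 µM citrate.
3. If fresh FeCl3 alone works, preparation was the problem. Otherwise, use FeSO4 if those cultures grow well and stay colorless. Failing that, use the citrate mix, matching citrate across conditions.

If all four turn green, sample earlier and check the pH, because succinate consumption raises it and makes iron less soluble.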